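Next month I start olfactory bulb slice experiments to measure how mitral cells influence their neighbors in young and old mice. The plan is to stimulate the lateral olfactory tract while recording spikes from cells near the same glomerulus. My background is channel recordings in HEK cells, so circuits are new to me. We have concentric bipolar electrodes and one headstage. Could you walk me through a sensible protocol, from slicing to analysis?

I'd patch one mitral cell and measure how tract shocks alter its firing. This tests population influence, since shocks recruit many glomeruli and centrifugal fibers.

- Cut 300 to 350 µm horizontal slices, using NMDG recovery at both ages. Record at 32 to 34°C, choosing cells with intact apical tufts.
- Deliver 100 µs shocks every 10 to 20 seconds, increasing from 10 µA to just below that cell's antidromic threshold.
- Using potassium gluconate internal, drive steady firing and interleave 30 shock and 30 blank trials. Then record IPSCs at −40 mV.
- Confirm inhibition with 10 µM gabazine.
- Compare spike suppression and IPSC charge, treating mice as replicates.

Practice on young animals, then alternate ages. Demonstrating coupling within one glomerulus is best done with pairs, so borrow a second channel.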